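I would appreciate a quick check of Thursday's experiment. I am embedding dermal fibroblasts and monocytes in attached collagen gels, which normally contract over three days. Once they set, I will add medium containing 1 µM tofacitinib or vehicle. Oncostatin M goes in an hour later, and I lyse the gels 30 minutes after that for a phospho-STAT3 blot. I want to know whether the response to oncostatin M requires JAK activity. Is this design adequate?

Your gels are lysed just 90 minutes after dosing, so the single pretreatment is appropriate. Addition time becomes a concern when contraction develops over days, where tofacitinib given at setup can miss an effect that addition at 24 h reveals. Here you trigger the signal yourself and read it straight away.

Go ahead with vehicle and inhibitor, each with and without oncostatin M, keeping DMSO equal. Lyse with phosphatase inhibitors, normalize phospho-STAT3 to total STAT3, and compare within donors. Loss of the induced signal supports JAK dependence.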